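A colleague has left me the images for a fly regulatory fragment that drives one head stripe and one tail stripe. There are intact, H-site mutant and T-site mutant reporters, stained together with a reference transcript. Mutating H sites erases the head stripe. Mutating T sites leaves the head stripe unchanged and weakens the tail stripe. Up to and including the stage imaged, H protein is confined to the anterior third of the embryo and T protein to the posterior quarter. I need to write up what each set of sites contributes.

In the head, I have one mutation that removes expression and another that does nothing. If both proteins shared those nuclei, I would wonder whether H was preventing T from repressing, and I would withhold both labels until I knew whether a double mutant brought the stripe back. But T is absent from the head, so it cannot be what silences that stripe. H is likewise absent from the tail. I can read the single mutants in the usual way, without building the double.

First, I will select embryos of matching age and measure the head and tail peaks separately, subtracting background. Pooling them would blur two different effects.

Second, I will divide each peak by the co-stained reference, keeping comparisons within the staining batch. Scaling to each embryo's brightest point could conceal a real drop.

Third, I will calculate mutant minus intact for each stripe and report the spread among embryos. The H comparison in the head and the T comparison in the tail are the ones that assign roles. A clear decrease supports a positive contribution. If the tail decrease proves small, I will word it cautiously, because small effects can depend on the fragment chosen.

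Fourth, I will compare the altered bases with predicted and footprinted sites, in case either mutation also damaged a site for some other protein.

If those checks hold, I will write that the H sites are required for the head stripe and the T sites contribute to the tail stripe, with each factor a plausible activator in its own territory. The claim belongs to the sequences until there is independent evidence of which proteins use them, and it does not exclude inputs that nobody has tested. Nothing about this pair calls for another fly line, so I can start measuring.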